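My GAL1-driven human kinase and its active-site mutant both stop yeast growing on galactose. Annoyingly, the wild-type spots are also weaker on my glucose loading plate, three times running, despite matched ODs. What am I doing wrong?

Probably nothing. My best bet is that slight GAL1 leak on glucose, especially from a 2-micron plasmid, makes enough active kinase to slow growth. Treat glucose as your low-expression condition, where the difference supports catalytic dependence. Galactose can hide this, because the induced mutant may become toxic through residual activity, binding or protein burden.

Alternatively, your wild-type cultures contain fewer viable cells per OD, particularly after raffinose preculture, which doesn't repress GAL1. Plate equal ODs on selective glucose and YPD. Smaller colonies in equal numbers suggest ongoing toxicity, fewer on both suggest dead or enlarged cells, and fewer only on selection suggest plasmid loss.

Next time, spot three fresh transformants from log-phase selective glucose cultures alongside empty vector, since one reused clone could simply be sick or petite. If the difference persists, report it, and blot after brief induction to confirm similar protein levels. For healthier uninduced cells, use a CEN or integrated construct. Try estradiol-titratable expression to separate the two alleles further.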